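A cell biologist would naturally assume that a normal extract means normal signalling. Yet kidney cells lacking the protein Rac1 overactivate the contraction regulator RhoA just before division, and cells at other stages dilute the excess almost out of sight. Any measurement spanning several stages can understate a change restricted to one. Consider a case from survival analysis.

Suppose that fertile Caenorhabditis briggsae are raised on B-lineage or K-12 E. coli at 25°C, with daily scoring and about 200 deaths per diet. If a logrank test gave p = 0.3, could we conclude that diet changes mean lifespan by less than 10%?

The test corresponds to the extract, and ages to cell-cycle stages. In the related C. elegans at 25°C, diet mainly alters mortality before about day 10, and later deaths can make logrank miss a 15% lifespan difference. Similar timing in C. briggsae is only a suspicion, but it would make different diets look alike.

In either species, the p-value supplies no 10% limit. Estimate the difference in Kaplan-Meier means with its confidence interval. Then plot log daily mortality against age. Parallel lines would support logrank, while an early gap that closes would call for the early-weighted Wilcoxon test. In that event, report both, label Wilcoxon post hoc, and prespecify it for a fresh trial.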